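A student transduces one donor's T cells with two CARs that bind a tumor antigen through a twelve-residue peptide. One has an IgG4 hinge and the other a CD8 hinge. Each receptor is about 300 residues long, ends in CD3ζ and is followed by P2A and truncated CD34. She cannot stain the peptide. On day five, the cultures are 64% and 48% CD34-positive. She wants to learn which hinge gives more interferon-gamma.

Proteins encoded on one transcript can accumulate to very different levels.

Question 1: Why is matching CD34-positive numbers insufficient?

Answer: Either construct could yield ample CD34 but almost no CAR, making an expression failure look like a hinge effect. The cause and frequency of this are unsettled, so she must check both.

Question 2: What should she measure first?

Answer: She should detect total CAR on a reducing western blot with an antibody to cytoplasmic CD3ζ, loading equal protein from both cultures and untransduced cells. Endogenous CD3ζ appears near 16 kDa, and the CAR near 300 × 0.11 = 33 kDa, or higher with glycosylation. GAPDH runs nearby and needs its own antibody species and channel. She then divides each unsaturated CAR-to-GAPDH ratio by that culture's CD34-positive fraction.

Question 3: How does the result guide her co-culture?

Answer: Comparable values justify equalizing with untransduced cells, although surface display remains untested. Very different values confound the comparison. A nearly absent CAR calls for plasmid sequencing and testing without the marker. If that restores expression and function, she should compare both hinges marker-free.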